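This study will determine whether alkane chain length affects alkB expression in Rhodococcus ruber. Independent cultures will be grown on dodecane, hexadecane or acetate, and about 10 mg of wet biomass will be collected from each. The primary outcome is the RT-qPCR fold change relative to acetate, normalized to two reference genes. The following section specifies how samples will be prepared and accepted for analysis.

Waxy bacteria are customarily disrupted by force, but steel beads seldom recover intact RNA from Rhodococcus. We will therefore digest each drained pellet in 100 µL of detergent-free lysozyme (40 mg/mL, 37 °C, one hour), add kit lysis buffer and purify on silica columns. TRIzol will not be substituted, because it performs poorly after this digestion. Only DNase-treated samples with distinct 23S and 16S bands will enter the analysis. Since transcript stability during digestion is unknown, modest differences will be verified using cells stabilized at collection.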